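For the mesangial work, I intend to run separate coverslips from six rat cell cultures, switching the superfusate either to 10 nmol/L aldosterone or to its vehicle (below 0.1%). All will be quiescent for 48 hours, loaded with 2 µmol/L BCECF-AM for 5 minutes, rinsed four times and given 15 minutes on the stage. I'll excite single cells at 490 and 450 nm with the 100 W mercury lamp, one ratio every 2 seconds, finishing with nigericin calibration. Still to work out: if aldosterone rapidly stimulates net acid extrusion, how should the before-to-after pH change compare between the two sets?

Protons exported from the cytosol are carried away by the superfusate, so extra extrusion should raise cytosolic pH, limited by buffering and continuing acid loading. The dye reporting this is cleaved inside the cell, with leftover ester rinsed away. Some could enter organelles, leak or bleach, but your brief, light loading favours the cytosol, and the ratio cancels most dye loss. Attenuating and shuttering the lamp will keep the remainder small.

The ratio or the true pH could still drift during superfusion and imaging, which would make a simple before-and-after comparison misleading. However, your vehicle coverslips share the loading, settling, illumination and solution switch. Drift would have to differ systematically between the sets to imitate a response, and nothing here suggests that it would. The final calibration converts both sets to pH, provided you flush nigericin thoroughly from the system between coverslips.

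The before-to-after change should therefore be more positive with aldosterone than with vehicle. Expect the 490/450 ratio to rise over several minutes, corresponding very roughly to 0.05 to 0.2 pH units, while vehicle stays nearly flat. The aldosterone change minus the vehicle change, taken over matched times within each culture, is your effect.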